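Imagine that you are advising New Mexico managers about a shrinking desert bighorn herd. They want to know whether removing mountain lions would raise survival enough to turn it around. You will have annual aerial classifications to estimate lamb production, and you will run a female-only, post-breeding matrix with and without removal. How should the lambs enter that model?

Desert bighorn surveys often come back with fifty or more ewes and scarcely a yearling. We think the main reason is that young animals of both sexes get written down as ewes. Give that diluted ratio only to adults and you lose lambs, which could make adequate lion control look inadequate.

So take the previous year's lambs, halve them, and allow for survival and coverage. That's how many yearlings of each sex you should see. If you're short year after year, divide lambs by ewes plus every yearling, and call that R. Now comes the important part. Adult females get R, and yearling females get two R, because each also stands for a male in your denominator. Then halve both for daughters.

You get your lambs back exactly if the yearling sexes enter evenly and your model carries the survey's yearling share. Check the males in photographs, because doubling overshoots if many went down as rams. We can't yet say that this predicts growth better. Given a persistent shortfall, run both lion scenarios this way and test the baseline against later herd estimates.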